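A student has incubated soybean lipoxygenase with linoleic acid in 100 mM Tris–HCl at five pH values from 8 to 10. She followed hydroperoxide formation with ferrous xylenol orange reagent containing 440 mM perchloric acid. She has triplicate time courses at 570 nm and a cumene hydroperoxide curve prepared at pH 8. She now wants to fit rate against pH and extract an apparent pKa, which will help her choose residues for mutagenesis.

A fitted pKa depends on the profile's shape, so first derive what each point measures. Within the linear range,

A = A₀ + s(pH) × c,

where A₀ is the no-enzyme reading, c is hydroperoxide concentration and s is the color response. Absorbance therefore rises at s(pH) × v, where v is the true rate. Dividing by the pH 8 slope gives

apparent rate = v × s(pH)/s(8).

Excess acid does not make that ratio one. In Tris–HCl it can reach about two at pH 10, enough to shift an inflection or invent one. Every replicate shares the error. Evidence for its exact size is limited, so she must measure it.

She should prepare standards and a blank at all five pH values from her reaction buffers, fit each linear region, and calculate

v = (dA/dt)/s(pH).

A known amount of linoleic hydroperoxide in each buffer will check the correction. If its response relative to cumene hydroperoxide is constant, that factor leaves the pKa unchanged. Only then should she fit the profile.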